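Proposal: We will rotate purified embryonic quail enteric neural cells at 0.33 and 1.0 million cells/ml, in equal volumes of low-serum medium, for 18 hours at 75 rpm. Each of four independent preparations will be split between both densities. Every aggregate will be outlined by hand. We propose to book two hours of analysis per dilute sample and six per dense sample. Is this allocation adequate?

Review: Variation between preparations would be the usual objection, but splitting each across both densities deals with it. My concern is that the schedule converts an amount of material directly into a number of objects. This works only if the objects stay the same size. Where assemblies compete for components and seldom coalesce, a concentrated start can share those components among many smaller assemblies.

These aggregates form a poorly adhesive crest-cell shell, so extra early clusters probably stay separate, although that account has not been tested. Six hours is therefore likely to be too little. An analyst short of time may skip the smallest clusters, and so report the two conditions as more alike than they are.

Self-limiting aggregation does not ensure constant size. Quail aggregate diameter changes little between about 0.17 and 0.5 million cells/ml but is lower at 1.0 million, so the count should outpace the input. Since proliferation is negligible, estimate the count ratio as the density ratio, times the ratio of fractions incorporated (both dense over dilute), times the ratio of mean cubed diameters (dilute over dense). For illustration, a 20% fall in diameter with equal incorporation gives about six times as many aggregates, or twelve hours of outlining. Please measure the actual fall in a pilot at both densities, fix the inclusion rules beforehand, and book analysis time from that estimate.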